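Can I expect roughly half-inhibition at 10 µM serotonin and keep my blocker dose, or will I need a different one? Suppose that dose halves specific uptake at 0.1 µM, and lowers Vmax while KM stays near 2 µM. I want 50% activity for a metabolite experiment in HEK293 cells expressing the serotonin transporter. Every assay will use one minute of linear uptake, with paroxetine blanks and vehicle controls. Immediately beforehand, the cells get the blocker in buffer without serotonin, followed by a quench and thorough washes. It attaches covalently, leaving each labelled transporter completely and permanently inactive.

Going from 0.1 to 10 µM serotonin, with a KM of 2 µM, takes the transporter from about 5% to about 83% of its maximum rate. That would matter greatly for a reversible competitor. Here, though, labelling happens without serotonin, and the free blocker is quenched and washed away before uptake begins. Serotonin can neither protect the site during treatment nor displace a covalent label afterwards, so the same fraction is disabled at either concentration.

What I need to consider is whether the surviving transporters are equivalent to those lost. If the blocker preferentially removed a high-affinity population, inhibition at low substrate could overstate inhibition at high substrate. But that should shift the apparent KM, which stays near 2 µM. Partly active labelled transporters could also behave differently as serotonin rises, but each is completely inactive. With KM unchanged, halving uptake at 0.1 µM means that Vmax has halved, and the same factor applies along the whole curve.

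Transporters also differ in location, and an unlabelled internal pool could eventually replenish the surface. However, the assay follows treatment immediately and lasts one minute at both concentrations, leaving little opportunity for differential recovery. Any replenishment during the washes is already included in the measured half-inhibition.

Nor does all serotonin necessarily enter by the same route. Diffusion and low-affinity endogenous carriers may contribute a larger share at 10 µM, so total accumulation could fall by somewhat less than half. The paroxetine blanks subtract that contribution, and the target is specific transporter activity. Substrate depletion or a dissipating ion gradient could compress the difference between treated and control cells, but linear uptake argues against both, while the vehicle controls account for handling.

In numbers, control cells should run at about 83% of the original Vmax and treated cells at about 42%. You can expect roughly half-inhibition of specific uptake at 10 µM, so keep the dose you have.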